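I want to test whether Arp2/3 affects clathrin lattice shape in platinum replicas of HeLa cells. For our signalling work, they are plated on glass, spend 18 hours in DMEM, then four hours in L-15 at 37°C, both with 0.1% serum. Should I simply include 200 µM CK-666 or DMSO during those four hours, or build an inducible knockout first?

The case for a knockout is that partial disruption can conceal a contribution. Shortening one of the yeast proteasome's docking tails by a single residue makes that tail seem unnecessary, possibly because the rest still holds on, whereas removing its whole docking motif exposes its role.

For CK-666 to mislead you that way, substantial branching must survive around the lattices. That happens in 2–10% serum, where the drug leaves abundant branched actin and the role of Arp2/3 gets underestimated. Your cells, though, already spend both the preceding night and the treatment in 0.1%. At your dose and timing, only infrequent small networks remain, and your DMSO group shares the starvation.

Simply add the drug. Keep your media and schedule, and score branched actin and lattice shapes against the DMSO group as usual.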